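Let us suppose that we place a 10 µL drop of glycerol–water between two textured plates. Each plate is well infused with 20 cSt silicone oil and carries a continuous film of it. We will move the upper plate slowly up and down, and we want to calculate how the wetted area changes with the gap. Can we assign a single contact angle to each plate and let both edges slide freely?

Yes, we can. It helps to recall when that assumption fails. If one plate is plain silanized glass, oil from the infused plate reaches it along the bridge without making it slippery. The glass angle sweeps a wider range than it would without oil, with no plateaus, and its edge hardly moves while the other end slides. There you need angles and radii measured at both ends of the bridge itself.

Now look at our plates. Each carries its own continuous oil film, so neither end of the bridge rests on a plain solid. Hysteresis is negligible at both, and the usual slippery treatment is right.

First, measure the apparent contact angle of the liquid on each infused plate, averaging over a few positions. If the plates are alike, one value will serve for both.

Second, fix the volume at 10 µL and choose a gap. Solve the Young–Laplace equation, which says that the pressure difference across the surface equals the interfacial tension times the sum of the two principal curvatures. Include the hydrostatic pressure change if the bridge is tall enough to sag, using the effective tension of the drop in contact with oil.

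Third, impose the measured angle at each plate and leave both contact radii free. Adjust the pressure and the shape until the enclosed volume is correct.

Fourth, read off each radius r and calculate the wetted area as πr². For a quick check at narrow gaps, the bridge is nearly a disc, so that area is roughly the volume divided by the gap.

Finally, repeat for each gap in the stroke. You will find that both footprints grow on compression and shrink on stretching. Because neither edge sticks appreciably, the slow outward and return paths coincide. So use one angle per plate, let both ends slide, and draw a single curve for each.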